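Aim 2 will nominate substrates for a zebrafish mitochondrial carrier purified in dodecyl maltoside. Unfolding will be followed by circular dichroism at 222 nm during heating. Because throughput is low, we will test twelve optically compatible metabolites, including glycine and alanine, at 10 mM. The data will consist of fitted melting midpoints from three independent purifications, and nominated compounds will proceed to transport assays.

Nomination will depend on selectivity between proteins, because 10 mM glycine or alanine can contribute roughly 0.5–1°C nonspecifically. Repeatability, resemblance among hits and inactivity of other metabolites will not suffice.

Hits will be remeasured at 10 and, absorbance permitting, 50 mM on the target and on phosphate, oxoglutarate and dicarboxylate carriers under matched conditions. Shifts will be calculated from each protein's own baseline. Since prior evidence is limited, these carriers will define the background. Only compounds whose target shift clearly exceeds it will advance. If none does, we will expand the library.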